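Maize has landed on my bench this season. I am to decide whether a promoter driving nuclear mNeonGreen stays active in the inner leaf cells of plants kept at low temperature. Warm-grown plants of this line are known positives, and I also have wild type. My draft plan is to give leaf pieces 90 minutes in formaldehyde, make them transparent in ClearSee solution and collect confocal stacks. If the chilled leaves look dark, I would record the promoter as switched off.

I should first image warm-grown leaf pieces live, fixed only, and fixed and cleared. In rice leaf mesophyll, mNeonGreen is barely detectable after fixation and ClearSee, even with surface scraping or overnight fixation. If maize behaves likewise, I would blame the cold for my own preparation.

I will scrape the uncleared pieces with a razor just before imaging, since the surface scatters light. Each piece gets identically treated wild type at matching depth and settings, and I will compare cut edges with centres.

If nuclei stay distinct throughout, I keep the plan. If they fade on clearing or persist only at edges, I try scraping before three hours of fixation and recheck. If that fails, or fixation alone removes the signal, I image live, scraped leaves.

My benchmate asks, "Why would it fade, and would another explanation change your plan?"

ClearSee probably unfolds insufficiently fixed protein, but that is an inference. My comparison shows whether the signal survives whatever the reason, so I will run it before chilling any plants.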